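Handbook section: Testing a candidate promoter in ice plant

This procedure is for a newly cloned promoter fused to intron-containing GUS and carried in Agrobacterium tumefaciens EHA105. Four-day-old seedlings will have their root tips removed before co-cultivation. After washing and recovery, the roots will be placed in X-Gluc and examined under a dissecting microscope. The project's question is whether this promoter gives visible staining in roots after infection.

Root sampling misleads when the question is whether transformation worked, because young, tip-cut ice plant given EHA105 with pBISN1 stains mainly in cotyledons and not in roots. Here the question concerns roots themselves.

1. Collect the roots as planned, since blue cotyledons cannot answer that question.
2. Stain them beside uninfected roots, so that any background colour is recognisable.
3. Count the seedlings with visibly blue roots, because that is the outcome sought.
4. If none stain, leave overall transformation unjudged and record that the promoter gave no visible root staining under these conditions.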